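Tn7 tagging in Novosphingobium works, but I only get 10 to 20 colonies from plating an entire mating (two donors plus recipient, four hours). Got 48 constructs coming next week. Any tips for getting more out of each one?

Add a fourth strain carrying an RP4 conjugal helper plasmid such as pEVS104. It can raise Tn7 recovery in Novosphingobium even when both donors already encode transfer functions, though why is unclear. Use a host you can counterselect, ideally a DAP auxotroph. Also try extending the mating to overnight, about 16 to 20 hours at 30°C, since each recipient has to receive two plasmids and complete transposition. That said, if these are 48 individual constructs, 10 to 20 colonies each is already plenty, since you only need two or three confirmed clones.

For a better margin, I would set them up this way:

- Grow the donors and conjugal helper to an OD600 of about 0.5 and use an actively growing recipient. Wash twice to remove antibiotics, spinning at around 4,000 g and resuspending gently.
- Adjust each to OD600 3 and mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL conjugal helper. Pellet, and spot in 25 µL on well-dried agar, because transfer needs close contact. Include 0.3 mM DAP if your E. coli strains require it.
- Scrape up the whole spot, wash, and recover for two to three hours in broth without antibiotic or DAP so that resistance can be expressed.
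- Plate one tenth and the remainder separately, so that you get single colonies either way.

This week, try one construct at four hours and overnight, each with and without the conjugal helper. Also plate a diluted, confirmed integrant with and without antibiotic. If selection noticeably reduces its count, drop to the lowest dose that still suppresses the parent.

If yields stay low, try doubling the donors, or pool two or three spots per construct. A single donor carrying both transposon and transposase can help, but the rebuilding is only worthwhile for pooled libraries that need thousands of independent insertions.

For the big run, prepare one master mix of recipient, transposase donor and conjugal helper, and mate on agar in 24-well plates to keep constructs apart. Do two batches of 24, each with your working construct and a no-transposase control. Restreak three colonies per construct and check the glmS junction by PCR. Freeze some of each recovered mating in 15% glycerol, so a contaminated plate only costs you a replating.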